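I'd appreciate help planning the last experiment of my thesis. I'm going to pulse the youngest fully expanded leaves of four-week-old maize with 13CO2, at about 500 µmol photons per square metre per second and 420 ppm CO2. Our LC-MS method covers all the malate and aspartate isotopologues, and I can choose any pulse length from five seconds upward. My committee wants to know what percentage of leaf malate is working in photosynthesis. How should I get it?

Each extract blends all the malate in the leaf: some that labels within seconds, some that labels slowly, and some that stays unlabelled. By the time the curve flattens at 30–60 min, the first two both carry label. Reading the active share from that plateau can therefore give twice what the opening seconds indicate, or more.

To estimate the fast portion, use aspartate as a clock. Once photosynthesis is steady, quench replicate leaves after 0, 5, 10 and 20 s. For these samples only, fit percent unlabelled malate against percent unlabelled aspartate. The intercept is the malate left unlabelled when aspartate would be completely labelled, and 100 minus it is your estimate. Tell your committee that this assumes working malate labels at aspartate's pace, since slower C4 cycle malate would be undercounted.

Sample at 1–5 min as well, confirming a single-phase fall in unlabelled aspartate to under 10–20% by two minutes, and at 30–60 min for the plateau. Labs differ on how far apart the estimates lie, so compare yours with confidence intervals. Lead with the regression in your thesis, and call any higher plateau figure an upper limit.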